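Laboratory stocks carry defects from their past, and experimenters can mistake these for effects of their own conditions. The yeast X-33, nominally wild type, has an impaired enzyme for making histidine. Grow it on a test sugar without that amino acid, and the sugar gets blamed for sluggish growth.

Try this exercise.

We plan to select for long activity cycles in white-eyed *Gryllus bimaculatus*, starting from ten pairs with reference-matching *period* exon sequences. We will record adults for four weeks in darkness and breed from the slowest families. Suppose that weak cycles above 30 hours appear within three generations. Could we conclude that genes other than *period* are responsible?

The solution starts with the founders' credentials, which, like the yeast's label, promise more than was tested. The possible inherited fault here is a large *period* deletion, known from one white-eyed colony, that removes exon 2 and mimics a knockout. Carriers read as wild type because only their intact copy amplifies. Breeding can then produce homozygotes with long cycles or none, so we might exclude the very gene responsible.

The conclusion requires two intact copies in every founder. Measure exon 2 by digital PCR against a single-copy autosomal reference, accepting ratios near 1 and rejecting those near 0.5. In slow descendants, also amplify exons 1, 2 and 3 with an unlinked control. Score repeated failure of only exons 2 and 3 as a probable deletion, and confirm it by sequencing cDNA between exons 1 and 16.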